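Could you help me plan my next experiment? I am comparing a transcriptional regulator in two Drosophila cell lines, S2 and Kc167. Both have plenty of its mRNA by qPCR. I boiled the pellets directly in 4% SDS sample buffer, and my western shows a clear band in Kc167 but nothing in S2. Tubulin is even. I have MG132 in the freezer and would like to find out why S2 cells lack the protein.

Calling S2 negative now could mistake a little protein for none. Even 4% SDS can recover a target incompletely, and matching tubulin bands establish only comparable loading. Leave the MG132 frozen until you have tested high-salt extraction, since any accumulation below the detection limit would be invisible.

Make your sample buffer with and without 300 mM NaCl, substituting 0.6 mL of 5 M NaCl for water per 10 mL. Wash growing cells of both lines twice in cold PBS and divide each into equal pellets. Lyse one in each buffer at about 50 µL per million cells, sonicating and heating identically. Run equal cell equivalents together, then normalize whole, unsaturated bands to tubulin.

Support for adding salt is qualitative and limited to RGC-32 in B cell lines, so let your own blot decide. If salt repeatedly reveals or strengthens the band, confirm it by RNAi and use that buffer throughout, including for MG132. Otherwise, keep your buffer and describe the S2 protein as undetectable under these conditions.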